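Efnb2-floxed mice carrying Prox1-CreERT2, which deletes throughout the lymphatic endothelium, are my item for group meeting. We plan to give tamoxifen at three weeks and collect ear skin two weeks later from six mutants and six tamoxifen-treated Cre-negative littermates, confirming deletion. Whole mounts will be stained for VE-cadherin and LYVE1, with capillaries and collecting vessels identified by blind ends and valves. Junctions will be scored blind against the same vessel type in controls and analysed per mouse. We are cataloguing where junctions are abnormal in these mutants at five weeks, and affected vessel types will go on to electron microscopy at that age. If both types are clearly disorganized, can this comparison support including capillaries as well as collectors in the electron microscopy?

To justify including capillaries, you need the vessels you score to really be capillaries, their junctions to differ from normal ones, and that difference to be present in the animals going to electron microscopy.

Identity deserves the hardest look, because ephrinB2 loss can disturb the features used to tell lymphatics apart. Mutant collectors may express more LYVE1 and could pass for capillaries if you relied on that marker. They may also lose valves. However, you are identifying capillaries by their blind ends, which a collector would not acquire just by losing a valve or gaining LYVE1. Valve loss could make collectors harder to find, but should not create a false capillary phenotype.

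Normal capillaries have discontinuous, button-like junctions that could look disorganized beside the zippers of collectors, and those buttons are still maturing in young mice. Blind scoring against the same vessel type in littermates deals with both points. Both groups receive tamoxifen, deletion will be confirmed, and analysing per mouse stops one heavily sampled ear from carrying the result. Six per group is reasonable for the clear difference you describe.

What remains open is the cause. Since deletion covers the whole lymphatic network, capillary junctions could change because failing collectors impair drainage, without needing ephrinB2 themselves. Cre-negative controls also cannot separate gene loss from an effect of activated Cre. Those limits would matter if you claimed a direct requirement for ephrinB2 in capillaries. You are cataloguing where junctions are abnormal in these mutants, though, and an abnormality belongs in that catalogue however it arose. The electron microscopy is also at five weeks, so you need not assume that it persists.

So yes, if both vessel types are clearly disorganized relative to their controls, take both capillaries and collectors to electron microscopy as planned.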